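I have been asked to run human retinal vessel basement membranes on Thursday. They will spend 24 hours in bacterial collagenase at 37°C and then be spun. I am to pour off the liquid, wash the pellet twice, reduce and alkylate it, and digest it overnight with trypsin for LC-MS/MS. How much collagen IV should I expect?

My instinct says little, but that means assuming that a treatment erases a signal, and durable remnants often defeat that assumption. Lactate sensors in fly brains, for example, still show genotype differences after brief fixation.

In whole collagenase and trypsin digests of these membranes, collagen IV keeps roughly 13–21% of matrix peak area, probably through its resistant NC1 domains. But a remnant has to reach the instrument to count. Collagenase releases those domains into solution along with the helical fragments, and I will be pouring that solution away.

So my instinct holds. I will expect a pellet depleted of collagen IV, run the usual tryptic search, and label the results as collagenase-insoluble residue.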